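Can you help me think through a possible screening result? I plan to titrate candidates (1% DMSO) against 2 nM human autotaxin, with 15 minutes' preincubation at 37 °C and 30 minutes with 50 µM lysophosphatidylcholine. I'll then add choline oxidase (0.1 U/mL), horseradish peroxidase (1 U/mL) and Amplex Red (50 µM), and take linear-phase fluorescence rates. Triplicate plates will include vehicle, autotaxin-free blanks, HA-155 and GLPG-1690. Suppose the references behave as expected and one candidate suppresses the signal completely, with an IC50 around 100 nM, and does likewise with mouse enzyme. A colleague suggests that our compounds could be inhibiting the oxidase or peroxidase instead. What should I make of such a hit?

Let's take your colleague's idea seriously, because the reference inhibitors and mouse enzyme can't exclude it: every well uses the same reporters. What would the compound have to do? At typical specific activities, we have very roughly 100 nM of each reporter enzyme, against 2 nM autotaxin. Peroxidase should have plenty of spare capacity, so halving the signal with 100 nM compound would need nearly stoichiometric inactivation. Choline oxidase is more likely to limit our rate, but it too would need unusually tight inhibition, and without the preincubation that autotaxin gets. That is possible, but much less likely than binding to autotaxin's very druggable lipid pocket.

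Could we instead be scavenging peroxide or quenching resorufin? We should generate roughly micromolar product, which 100 nM compound can't readily consume or mask. Those artefacts mainly trouble hits at micromolar concentrations.

So we most likely have a real, potent inhibitor of both human and mouse autotaxin, and we should take it forward. As routine confirmation, we can titrate it against the detection mix without autotaxin, supplying enough choline to match the vehicle signal. I'd expect no inhibition near 100 nM, whereas a matching curve would show that your colleague was right.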